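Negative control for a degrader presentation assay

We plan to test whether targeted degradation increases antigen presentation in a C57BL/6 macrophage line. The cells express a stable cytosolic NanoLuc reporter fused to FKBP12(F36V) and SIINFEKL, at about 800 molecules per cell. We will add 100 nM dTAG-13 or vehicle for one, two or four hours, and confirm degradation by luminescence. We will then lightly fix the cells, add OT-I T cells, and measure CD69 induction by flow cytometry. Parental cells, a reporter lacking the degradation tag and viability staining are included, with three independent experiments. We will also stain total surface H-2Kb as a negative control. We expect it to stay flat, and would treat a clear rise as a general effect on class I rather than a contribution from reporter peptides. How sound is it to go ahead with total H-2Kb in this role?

At about 800 reporter molecules per cell, there is a firm limit on what your construct can add to surface class I. Each molecule carries one SIINFEKL, so complete degradation releases at most 800 copies, plus whatever new synthesis supplies over four hours. Most peptides are destroyed before they reach a class I molecule, so the likely yield is a handful of complexes, perhaps tens. A macrophage line typically carries tens of thousands of H-2Kb molecules or more. Even with implausibly efficient loading, and allowing for other Kb-binding peptides in the fusion, the addition would be a few percent at most.

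An antibody against total Kb does count SIINFEKL-loaded molecules along with all the others, so in principle a successful experiment could raise your negative control. That would be a concern with a very abundant substrate, or in cells whose class I was starved of peptide, but your copy number effectively rules it out. OT-I cells can respond to just a few complexes, so a clear CD69 response alongside flat total Kb is exactly what specific presentation should look like.

The stain could also rise because the macrophages became activated, whether through the compound or a contaminant, and either made more class I or bound more antibody through their Fc receptors. Neither would be a contribution from reporter peptides, and both should also appear in treated parental cells and in cells carrying the reporter without the degradation tag. Dying cells can bind antibody nonspecifically, but your viability stain deals with them. Fixation might alter staining somewhat, though it should do so equally in vehicle and treated samples.

A flat result could conceal a small general change, since much of the surface pool predates a short treatment. However, you aren't relying on this stain alone to establish specificity. The reporter lacking the tag tests whether dTAG-13 improves OT-I activation without targeted degradation, and luminescence confirms that degradation occurred.

I'm confident that total H-2Kb is sound in this role, and that a clear rise should be read as a general effect on the cells. Go ahead as planned.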